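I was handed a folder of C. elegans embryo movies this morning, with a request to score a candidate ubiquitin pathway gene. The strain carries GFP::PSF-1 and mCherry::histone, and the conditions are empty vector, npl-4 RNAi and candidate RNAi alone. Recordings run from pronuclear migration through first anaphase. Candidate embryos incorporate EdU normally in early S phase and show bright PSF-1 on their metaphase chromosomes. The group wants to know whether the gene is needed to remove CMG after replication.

My first concern is whether these recordings start early enough. They would not if I had to explain a loss of mitotic GINS under npl-4 RNAi. That can follow either failed assembly or failed activation, and I would need footage from the end of meiosis II to see whether GINS was absent from, or lingering on, chromosomes that were slow to decondense.

Here, though, early DNA synthesis is normal, so helicases are being built and switched on. The signal I have to explain is extra GINS in mitosis. Scoring mitotic chromosomes addresses that directly, and I can use the standard analysis.

1. I will hide the condition labels and check that exposure and laser power match across the movies.
2. I will align embryos at nuclear envelope breakdown, so that a difference in staging cannot pass for retention.
3. I will draw chromosome masks from the histone channel in late prophase, metaphase and anaphase. Drawing them from PSF-1 would favour embryos that retain it.
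4. After subtracting camera background, I will divide mean PSF-1 intensity within the mask by that in a neighbouring region. Each embryo will contribute one value per stage.
5. I will restore the labels and inspect the controls. Empty vector embryos should have cleared PSF-1 by metaphase, while npl-4 embryos should keep it. Any session in which those two look alike needs repeating.
6. I will compare the candidate with both controls across independent RNAi preparations, plotting every embryo.
7. I will request a repeat with tagged CDC-45, to check that the signal represents CMG, and a second, non-overlapping RNAi fragment, to check specificity.

If both helicase components stay on chromosomes, I will report that the gene is required for CMG removal. Whether its product acts on the helicase directly will need biochemistry. There is no reason to refilm the earlier stage, so I can start on the masks today.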